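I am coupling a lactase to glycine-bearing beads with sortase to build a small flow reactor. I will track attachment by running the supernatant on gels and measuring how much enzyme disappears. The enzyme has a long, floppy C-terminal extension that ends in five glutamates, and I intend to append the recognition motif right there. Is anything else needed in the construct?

The usual practice is to let a floppy extension serve as its own linker, but that overlooks the residues next to the motif. A glutamate run there can make coupling sluggish and partial. Separate the two with one glycine, or with ten residues of glycine and serine if speed outweighs keeping the native sequence, as it probably does for a reactor. In solution at room temperature with abundant partner, expect several hours and about half an hour, respectively. The evidence is limited and beads may be slower, so confirm the timing with a gel time course.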